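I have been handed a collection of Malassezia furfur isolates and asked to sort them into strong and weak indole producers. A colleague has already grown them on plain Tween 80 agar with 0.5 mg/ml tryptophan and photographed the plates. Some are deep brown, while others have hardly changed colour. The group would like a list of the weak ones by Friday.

Every pale score here comes from Tween 80 agar, which can make a capable producer look weak at this tryptophan dose. Pigmentation depends on the strain and on carbon and inorganic sulfur as well as nitrogen, so I cannot write that list yet. I will rescreen on peptone-free mDixon, scoring each isolate against its own tryptophan-free plate. Anything still pale goes onto a second base, a glucose, salts and lipid medium containing sulfate. Nobody knows how often Tween 80 agar misleads, so I will compare my new scores with the photographs.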